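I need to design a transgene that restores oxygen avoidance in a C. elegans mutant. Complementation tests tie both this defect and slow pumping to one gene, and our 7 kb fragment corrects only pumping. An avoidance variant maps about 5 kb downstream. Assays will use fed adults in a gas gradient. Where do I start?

One piece of DNA does some of this gene's jobs but not all, which suggests regulation from farther off. A map can't set the limits of that regulation, because elements common to both parents never show up in a cross.

Simply adding the downstream site to our fragment could therefore fail again. I might spend months on small extensions, or dismiss a real variant.

Better to assume that the rescuing span may greatly exceed the mapped one, get rescue first, and cut back afterward. I'll co-inject overlapping fosmids at about 10 ng/µL each, aiming provisionally for 25–40 kb of flank in both directions. The upstream side stays long even though the variant is downstream. Single fosmids, the 7 kb fragment and marker alone go in parallel. For each I'll test three lines three times, scoring pumping and avoidance separately.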